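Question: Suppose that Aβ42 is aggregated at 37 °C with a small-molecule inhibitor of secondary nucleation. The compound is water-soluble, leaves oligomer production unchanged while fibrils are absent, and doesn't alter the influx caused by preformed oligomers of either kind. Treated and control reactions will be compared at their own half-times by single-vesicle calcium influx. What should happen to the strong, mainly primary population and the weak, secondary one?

Model answer: A pathway's output is being read from the activity lost under one inhibitor. That misleads if the inhibitor has another route to the signal, as when GsMTx-4, used against force-sensitive channels in clotting, also inhibits a platelet ATP receptor. With Aβ42, the chaperone BRICHOS has such a route. It neutralises strong oligomers after they form, making a primary product look secondary until timing, seeding and an unrelated inhibitor are considered.

For that to happen here, the compound would have to affect existing oligomers or their fibril-independent production. We are told that it does neither, so the ordinary kinetic prediction holds.

Weak events should fall substantially, while strong events should persist and dominate. Compare the counts as planned, and read the decrease as reduced secondary production.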